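Can damaging a molecule make it easier to detect? A sandwich antibody assay for purified lipoarabinomannan, a mycobacterial glycolipid, becomes more sensitive after mild alkali strips off its esters, probably uncovering antibody sites. An intact target is not always an accessible one.

**Exercise.**

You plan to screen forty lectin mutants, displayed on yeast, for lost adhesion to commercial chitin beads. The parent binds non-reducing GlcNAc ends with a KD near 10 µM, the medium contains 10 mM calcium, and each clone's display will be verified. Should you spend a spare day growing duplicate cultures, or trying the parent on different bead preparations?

**Solution.** The screen relies on one site in an intact material, and sites that are tucked away contribute nothing to binding. Chain ends match the antibody sites, while crystal packing probably does the covering. Even the parent may fail to stick, making every mutant look defective, in duplicate.

Spend the day on the beads. Untreated ones apparently expose too few ends for many weak bonds to cooperate. The helpful damage here is chain cutting, which creates ends, so partially digest the beads with mixed endo- and exochitinases. An untested starting range is 0.1–1 mg/mL at pH 6 for 15–240 minutes. Wash thoroughly, retain untreated beads for comparison, and screen with the mildest digest that separates the parent from non-displaying yeast.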